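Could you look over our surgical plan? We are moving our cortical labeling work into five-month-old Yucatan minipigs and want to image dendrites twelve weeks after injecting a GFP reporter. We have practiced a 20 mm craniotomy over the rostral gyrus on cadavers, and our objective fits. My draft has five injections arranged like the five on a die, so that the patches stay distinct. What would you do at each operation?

I would change the pattern before anything else. Put your sites in a front-to-back row in the half nearest the midline, using fewer if five will not stay distinct. Over twelve weeks, the skull will thicken and remodel while the brain barely grows and tilts relative to it. Your lateral pair would probably end up beneath bone, and I cannot promise that the middle one would escape.

At the first operation, proceed in this order.

1. Position the hole so that the cortex you want lies medially within it.
2. Raise the head end of the table 30–45 degrees and ventilate to an end-tidal CO2 of 33–35 mmHg to gain space.
3. Tuck a flat, transparent PDMS disk 5–10 mm under the dura to prevent adhesions. Attach it to the dura with glue, as stitches tear through.
4. Inject your medial row through the disk, away from the sagittal sinus and its veins. Confirm that the objective can reach every point.
5. Photograph the vessels, mark the sites, and note their distances from the bone edge.
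6. Line the hole with a separate, rigid polypropylene ring against ingrowth, then cover everything with skin so that rubbing cannot dislodge it.

At the second operation, work from your photograph.

1. Identify the vessels and measure the distances again before removing any bone.
2. Should everything look opaque, check under the disk for new membrane. Remove it and fit a fresh disk.
3. Start imaging nearest the midline.
4. For an absent patch, track its vessels to the edge, widen the hole laterally, and resecure the disk. Judge expression only after inspecting that cortex.

The evidence for the medial offset is observational, and I cannot give you a safe distance in millimeters. Let the two sets of measurements from your first pig guide placement in the rest.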